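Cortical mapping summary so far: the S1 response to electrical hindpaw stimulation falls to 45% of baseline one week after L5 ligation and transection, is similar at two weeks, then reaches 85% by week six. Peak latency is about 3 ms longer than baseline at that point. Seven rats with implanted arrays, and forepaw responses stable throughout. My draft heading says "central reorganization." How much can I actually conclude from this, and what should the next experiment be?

You can conclude that the hindpaw response substantially recovers, but not that the change is central. First exclude L5 regeneration. Cut axons can bypass the ligature, rejoin the sciatic and reach the paw in three to four weeks. That fits your timing, and their immature myelin could explain the extra 3 ms, although a longer synaptic route could too. Regrowth may vary with surgical technique, so test it directly.

The stable forepaw response argues against array drift. Spared afferents, mainly L4, could also restore the response through sprouting or increased excitability, as could greater spinal, thalamic or cortical gain. I'd use the heading "Partial recovery of hindpaw-evoked S1 responses after L5 transection."

Next, I'd run a terminal experiment, in these rats if available:

1. Record stimulus-response curves simultaneously from the L4 and L5 dorsal roots, cord dorsum and S1, with shams for comparison. A larger cortical response for the same total incoming volley supports central gain, and the latencies will locate the delay.
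2. Inspect the ligature's ventral side under a microscope, re-cut the stump and all regrowth, confirm that sciatic stimulation no longer activates the L5 root, and repeat. A fall toward 45% implicates regenerated input, though re-cutting also removes spontaneous L5 firing and may alter spinal excitability.
3. Block the saphenous nerve, then cut the L4 root, to establish which spared pathway carries the remainder.

Before that, check your existing array data for shifts in the map's center or boundaries, normalizing each map to its peak so that a larger response doesn't masquerade as expansion. "Reorganization" needs such a spatial change, beyond what altered peripheral input explains.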